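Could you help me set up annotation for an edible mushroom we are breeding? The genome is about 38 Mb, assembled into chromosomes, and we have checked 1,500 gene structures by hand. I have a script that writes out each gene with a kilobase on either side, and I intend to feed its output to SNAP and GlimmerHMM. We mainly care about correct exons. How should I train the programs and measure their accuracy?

Treat that kilobase as a setting to choose for each program, before you adjust anything finer. The exons are identical in every export, but the flanks train the intergenic model against which candidate exons compete. Long flanks can cost SNAP up to about ten points of exon sensitivity and specificity, enough to undo a great deal of curation. GlimmerHMM tends to hold steady or gain slightly. The exact cause is unconfirmed.

1. Put one chromosome's curated genes aside for the final test. Divide the remainder into training and tuning sets.
2. Export the same training genes with 250, 500 and 1,000 bases on each side. Shift the exon coordinates to match, and check that every export retains every gene.
3. Train both programs on all three exports. Run the six models across the whole chromosomes that carry your tuning genes.
4. Score only from each tuning gene's start codon to its stop codon, since outside predictions may be real, uncurated genes. Count an exon as correct only if both ends match. Sensitivity is correct exons divided by reference exons. Specificity is correct exons divided by predicted exons.
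5. Pick each program's length by those exon scores, since exons are your priority. Whole-gene scores can stay flat while exon accuracy drops.
6. Maintain two exports unless one length suits both programs. If you have to share, let the program more affected by length decide.
7. Resample the training genes and see whether the ranking holds, because a point or two may be noise. Then evaluate the reserved chromosome once.
8. Redo the comparison whenever the training set grows, as the penalty can increase with more genes.

The evidence is narrow and does not cover lengths outside this range, so your mushroom may behave differently. If you cannot run the comparison, 250 bases is a reasonable starting point for SNAP, provided the genome is compact.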